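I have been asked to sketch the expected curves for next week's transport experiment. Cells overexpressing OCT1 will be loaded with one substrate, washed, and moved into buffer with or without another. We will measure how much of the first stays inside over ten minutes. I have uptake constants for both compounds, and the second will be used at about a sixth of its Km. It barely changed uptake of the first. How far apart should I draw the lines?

My instinct is to draw slightly faster loss, since S/(Km + S) gives 14% occupancy. But neither that figure nor unchanged uptake tells me about export. The second compound could accumulate and obstruct it from inside. I should allow for slower loss, with roughly twice the probe remaining by two minutes. That size rests on thin evidence, and my pair may behave differently. I will ask for samples at zero, 30 seconds, and 2, 5 and 10 minutes, include empty-vector cells, and let the treated-to-buffer ratios settle the direction.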